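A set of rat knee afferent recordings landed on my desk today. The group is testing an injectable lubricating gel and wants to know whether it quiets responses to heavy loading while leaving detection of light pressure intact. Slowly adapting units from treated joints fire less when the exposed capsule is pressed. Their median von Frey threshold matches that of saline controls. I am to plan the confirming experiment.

These thresholds come from trying successively stiffer hairs until a unit fires. Each hair delivers roughly twice the previous force, so quite different units get the same score. I cannot yet say that light pressure detection is intact.

I need the force at the first spike while a feedback-controlled probe loads the capsule smoothly. I will pilot 0 to 100 mN in 10 seconds, adjust for this tissue, and lock the rate and tip. Then I will see whether the confidence interval for the group difference rules out a meaningful rise. The ramp's advantage is unproven here, so each unit gets hairs too.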